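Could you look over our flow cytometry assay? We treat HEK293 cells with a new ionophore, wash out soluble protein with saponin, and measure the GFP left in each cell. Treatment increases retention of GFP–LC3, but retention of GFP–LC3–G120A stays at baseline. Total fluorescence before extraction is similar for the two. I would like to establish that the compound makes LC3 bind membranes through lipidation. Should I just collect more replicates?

Add ATG5-knockout cells first. Your cells contain lipidated LC3 that the cytometer cannot see. It might displace G120A, which would then wash out in every replicate.

Verify that the knockout makes no LC3-II after chloroquine. Run each reporter separately in both lines, and subtract each combination's vehicle fluorescence from its treated fluorescence. Increased retention of both reporters in knockouts means lipidation is dispensable, provided microscopy places them on membranes rather than in aggregates. A response confined to normal GFP–LC3 in parental cells supports your interpretation, as long as knockouts still form the target membranes.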